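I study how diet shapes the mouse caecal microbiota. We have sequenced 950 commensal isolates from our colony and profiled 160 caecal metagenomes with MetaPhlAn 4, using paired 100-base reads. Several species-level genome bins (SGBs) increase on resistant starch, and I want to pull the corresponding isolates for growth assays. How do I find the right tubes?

Choose tubes by the SGB that MetaPhlAn reports for reads simulated from your isolates. The closest reference by average nucleotide identity (ANI) can belong to a different bin from the one its markers indicate. This can affect every isolate in a bin, even with the correct database, so ANI alone could have you thawing the wrong organism.

1. Run FastANI against the centroid of each SGB in the release used for your mice, substituting a representative where necessary.
2. Provisionally take the best hit exceeding 94% ANI and 30% aligned fraction, meaning matched fragments divided by total query fragments.
3. Gather every genome that failed and three to five random genomes from each assigned bin. That number is untested. Covering every bin matters most, including those with excellent matches and those that seem unrelated to starch.
4. Simulate paired 100-base reads for each genome separately, at tenfold coverage, with ART's HiSeq 2500 model.
5. Profile them using the same software version, database and settings as the caecal samples. A pure isolate should give one dominant SGB. Several sizeable hits suggest contamination or ambiguous markers.
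6. Tabulate ANI labels against MetaPhlAn labels. Leave agreements alone. When all tested members share one alternative, move the entire bin to it. When they differ, test the remaining members and assign each individually.
7. Give ANI failures their profiler label, and exclude those unplaced by both methods.
8. Store both labels and the final choice. Match to your starch responders using MetaPhlAn's full identifier, with any group suffix.

Finally, inspect frequently cultured bins that never appear in the mice. If an isolate's own reads go undetected, its abundance is unknown and should not be entered as zero.

The cutoffs are working choices, and there is no established general mismatch rate, so calculate yours from step 6. Relabelling aligns the datasets without settling which taxonomy is right.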